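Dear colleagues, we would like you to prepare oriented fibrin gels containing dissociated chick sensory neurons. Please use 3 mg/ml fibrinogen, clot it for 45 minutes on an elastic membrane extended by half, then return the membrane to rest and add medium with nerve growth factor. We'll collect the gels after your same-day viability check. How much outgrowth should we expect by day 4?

Your request has us contracting a finished network with living cells caught in it. Such a network can't simply flow around them, so it may strain them enough to cause slow death.

In collagen, a comparable late release leaves few hippocampal neurons by day 3, probably for that reason, although most look viable at two hours. Your clot could act likewise, passing our check and then giving little outgrowth. We can't be sure with a different matrix and neuron.

In collagen, the cure is to release the same stretch as fibrils first appear, at about five minutes at room temperature. Fibrin's timing depends on thrombin, so we propose imaging labelled fibrinogen to find the earliest release that aligns it. We would then compare that timing with yours and with unstretched clots, measuring survival and orientation on day 4 before making the full order.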